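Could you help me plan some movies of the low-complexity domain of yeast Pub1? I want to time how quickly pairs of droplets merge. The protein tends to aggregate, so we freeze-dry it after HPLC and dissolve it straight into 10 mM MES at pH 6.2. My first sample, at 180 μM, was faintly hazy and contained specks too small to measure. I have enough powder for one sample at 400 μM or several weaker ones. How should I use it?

Make the weaker ones. A sticky domain dissolved directly into buffer can stall as tiny, nonfusing droplets when it is concentrated, and fusion may occur only in a narrow window well below 180 μM.

Going to 400 μM sounds sensible because more protein gives more dense phase at equilibrium. However, that says nothing about whether the droplets merge. Nor does faint haze show that you are near saturation, since turbidity depends on droplet size as well as number, and very small droplets scatter weakly.

1. Dilute a little fresh 180 μM sample twofold with the same buffer and watch for several minutes. Larger droplets or a cloudier sample suggest that you overshot. Fusion may need further dilution.
2. Find the lowest concentration that gives droplets and work upward in twofold steps. You could try 5, 10, 20, 40 and 80 μM, extending downward if 5 μM already has droplets.
3. Measure and match the final pH. More powder brings more residual HPLC acid, which can shift such a weak buffer.
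4. Film every sample at the same age. Choose by droplet diameter and the fraction of contacts that merge, even if another tube is cloudier.
5. Before calling the specks aggregates, consider their response to dilution and follow thioflavin T fluorescence in a parallel sample. Droplets can stop fusing long before that signal rises. Make your movies within its lag phase.
6. If fusion is still poor and an additive is acceptable, try yeast RNA, starting at 20 ng/μL. Judge it by microscopy, since fusion can improve with little change in turbidity. Your timings would then describe a protein–RNA mixture.

This advice rests on limited, largely qualitative evidence from a different protein, and the mechanism is unproven. Your dilution test and series will show whether Pub1 behaves this way. Repeat the screen whenever the salt, pH, construct or preparation changes.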